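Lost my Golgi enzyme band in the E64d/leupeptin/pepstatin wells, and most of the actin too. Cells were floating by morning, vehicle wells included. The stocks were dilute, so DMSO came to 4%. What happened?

The DMSO almost certainly killed or detached your cells. Most lines tolerate only about 0.5% overnight, and the floating vehicle wells point to the solvent. Losing actin means you lost cells, so the missing band says nothing about your enzyme yet.

For the repeat:

1. Make stronger stocks: E64d and pepstatin A at 10 mM each in DMSO, and leupeptin at 50 mM in water. Final concentrations of 10, 10 and 100 µM give just 0.2% DMSO.
2. Premix them into warm medium, since pepstatin can precipitate, and treat at about 70% confluence for 16 hours. Include untreated and matched vehicle wells.
3. Check the cells before lysis, spin down any floaters, and load equal protein, confirmed with Ponceau.
4. Blot for LC3-II or p62, which should accumulate if the inhibitors worked.

If you're stuck with the old stocks, use freshly dissolved leupeptin alone, or try 100 nM bafilomycin A1 for 6 to 8 hours, bearing in mind that it also disturbs Golgi pH and trafficking.

Should cells still lift, the controls will tell you why. Loss only in the inhibitor wells means drug toxicity, so halve the doses or shorten the treatment. Loss in untreated wells too suggests a culture problem, such as overgrowth or rough medium changes, so seed fewer cells on coated plates and pipette down the wall.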